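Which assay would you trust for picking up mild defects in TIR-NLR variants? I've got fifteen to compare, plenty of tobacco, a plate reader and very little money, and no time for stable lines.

I'd trust an ion leakage time course at a limiting Agrobacterium dose. It needs a pocket conductivity meter, which is cheap or easily borrowed.

Titrate wild type from OD 0.02 to 0.4 and pick a dose giving roughly half-maximal death. Use six plants per variant, with wild type and a dead control on every leaf. Just before collapse, rinse four discs per patch, float them on 2 ml of deionised water and read every few hours. Boil afterwards for total conductivity, and compare with the same leaf's wild type.

If your wild-type TIR domain kills on its own, also test TIR substitutions in that fragment alone, since the overexpressed full-length receptor can hide defects. Count reproducible loss in either format. The fragment might flag changes the plant tolerates, so include a neutral variant if you have one.

If you can't get a meter, use your plate reader for Evans blue, extracted in 1% SDS and read at 600 nm, though it's noisier. Either way, blot the weak variants before death starts, because low expression mimics a mild defect.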